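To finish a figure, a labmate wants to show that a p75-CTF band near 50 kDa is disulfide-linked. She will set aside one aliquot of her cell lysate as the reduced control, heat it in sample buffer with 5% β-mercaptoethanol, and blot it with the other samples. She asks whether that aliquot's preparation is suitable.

It is. Using just 1% β-mercaptoethanol is for occasions when p75-CTF smears in reductant-free lysate and the dimer needs to stay visible, since that amount appears to clear smearing with dimer retained. This aliquot is the reduced control, so its purpose is to break the Cys257 disulfide. Dimer left over at 1% would only muddy the demonstration.

She should load it away from unreduced lanes, because reductant diffuses, and look for loss of the 50 kDa band with a gain in monomer. Go ahead with 5% as planned.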